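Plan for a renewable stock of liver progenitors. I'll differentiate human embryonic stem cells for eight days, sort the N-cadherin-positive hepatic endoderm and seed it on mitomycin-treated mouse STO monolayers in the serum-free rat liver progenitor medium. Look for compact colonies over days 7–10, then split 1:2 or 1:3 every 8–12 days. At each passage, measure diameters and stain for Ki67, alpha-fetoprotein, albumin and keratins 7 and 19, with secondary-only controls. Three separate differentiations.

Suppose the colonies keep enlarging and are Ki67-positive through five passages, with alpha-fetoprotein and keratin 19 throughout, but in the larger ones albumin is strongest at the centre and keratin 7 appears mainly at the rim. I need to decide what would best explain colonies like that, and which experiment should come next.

Centres and rims differ in thickness and antibody access, which secondary-only controls won't correct. A thick centre could look albumin-rich, while an accessible rim could favour keratin 7. However, those effects should also distort alpha-fetoprotein and keratin 19. Staining for both throughout, especially the comparable filament keratin 19, makes a purely technical pattern unlikely.

The more serious alternative is mixed ancestry. Sorted populations and split colonies aren't clonal, so separate hepatocyte-biased and biliary-biased cells could grow together and sort themselves spatially. Shared progenitor markers and patterning mainly in larger colonies favour differentiation in place, but cannot exclude this.

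The best explanation is that you have proliferating, hepatoblast-like progenitors beginning to differentiate as colonies enlarge. Crowded central cells lean towards hepatocytes, while rim cells, exposed to feeders and their matrix, lean towards cholangiocytes.

I'd next test bipotency clonally. Deposit single cells on STO feeders, verify their origin by imaging, and see whether their descendants reproduce both zones. Then divide each expanded clone between hepatocyte conditions, measuring human albumin secretion, and three-dimensional biliary conditions, looking for polarised keratin 7-positive cysts. Clones that do both and still replate would support a renewable bipotent stock.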